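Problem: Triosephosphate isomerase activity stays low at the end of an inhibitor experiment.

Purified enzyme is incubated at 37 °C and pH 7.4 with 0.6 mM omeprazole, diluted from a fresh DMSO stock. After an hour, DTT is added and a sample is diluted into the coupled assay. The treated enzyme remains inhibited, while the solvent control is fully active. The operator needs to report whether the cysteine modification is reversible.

The usual response is to replace the DTT and try again, but that assumes a disulfide, the product expected from acid-activated omeprazole. Drug kept neutral can leave an adduct that even fresh DTT cannot cleave, probably because cysteine has bonded to benzimidazole carbon 2.

1. Repeat the incubation, adding 5 mM DTT to separate aliquots at about 75%, 50% and 20% remaining activity. Early additions help exclude slowly accumulating damage.
2. Follow each beside a DTT-free reaction. Only a rise counts as reversal. A plateau means that free drug was quenched.
3. Sample before and after 15 minutes of reduction. Spin, desalt, remeasure protein, and add Ellman's reagent in SDS. With a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

If activity and thiols both return, report a probable disulfide. If thiols alone return, suspect lasting structural damage. If neither returns, report DTT-resistant modification, and repeat the reduction in denaturant to check for a buried disulfide. Describe the carbon-sulfur linkage as tentative, since its support is largely indirect.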